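Blood tests for troponin are meant to reveal heart injury. In mice that sicken days after a toxic dose, the marker can rise and return to normal while they still look well, probably because leakage subsides and the protein clears. Testing sick animals then misses damage that is still there.

The general point is that a fluid under constant renewal may keep a shorter record than the tissue it bathes.

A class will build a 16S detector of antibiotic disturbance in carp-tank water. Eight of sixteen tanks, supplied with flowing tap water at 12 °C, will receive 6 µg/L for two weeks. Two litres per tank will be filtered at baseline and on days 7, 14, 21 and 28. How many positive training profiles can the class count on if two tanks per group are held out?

Six treated tanks on four dates suggests 24, but that assumes a signal that survives renewal of the fluid. Match the parts:

| Mouse | Tank |
|---|---|
| Blood marker | Shift in the water community |
| Clearance from blood | Water exchange, plausibly |
| Lasting heart damage | Lasting change on fish skin |
| Test during illness | Sample during washout |

Counting all 24 would probably teach the detector to flag normal water, or to recognise individual tanks.

**What to know.** Water can become control-like within a week of washout while skin remains altered. Low doses can also take two weeks to show clearly. These timings rest on few tanks.

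**What to do.** Budget for six positives, all from day 14, and confirm even those. Within each date, compare the training tanks with same-day controls by PERMANOVA on Bray–Curtis dissimilarities. Leave day 7 out if it is ambiguous. Mark days 21 and 28 as having no detectable disturbance unless they still diverge. If six positives are too few, add tanks.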